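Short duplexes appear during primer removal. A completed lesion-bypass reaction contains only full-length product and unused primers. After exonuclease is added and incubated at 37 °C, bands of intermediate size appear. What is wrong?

Most likely the bypass polymerase is still active. At 37 °C, leftover primers pair briefly and are extended into duplexes that a single-strand exonuclease cannot digest.

Incubate one aliquot without exonuclease, and digest another after column purification.

- If bands form without exonuclease, or purification prevents them, remove the polymerase and dNTPs first. Quench with EDTA before cooling, run a column, then digest in fresh buffer. Using less primer also helps.
- If bands appear only with exonuclease, even after purification, suspect product digestion, possibly stalling at the lesion. Use less enzyme and confirm that it is single-strand specific, such as Exonuclease I.

Samples that already contain the bands need gel purification or size selection, since more exonuclease will not clear duplexes.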